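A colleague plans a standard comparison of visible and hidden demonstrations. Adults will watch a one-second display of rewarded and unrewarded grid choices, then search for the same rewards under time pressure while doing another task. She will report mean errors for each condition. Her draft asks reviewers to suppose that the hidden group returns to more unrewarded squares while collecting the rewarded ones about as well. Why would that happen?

That is the pattern to expect, and much of it comes from a minority. Hiding leads approximately one adult in seven to reproduce entire demonstrations as a habit, which preserves the hits and repeats the misses. Her means would resemble forgetting across the group, although exact copiers have lost none of the locations.

Why they do it is unsettled. Concealment possibly makes the task seem to be a test of recall. Alternatively, copying may be what people resort to when they cannot hold both locations and outcomes.

She should present all hit counts, from none to all, equally often, and keep omitted hits apart from repeated misses. She should then identify everyone who copies completely on at least half of the trials with a miss, and compare their share between conditions under matched timing and instructions. This finds the copiers without deciding between those explanations.

If they are uncommon in both conditions, she can average each error type, without inferring forgetting, because inaccurate copying can escape detection. Otherwise, I recommend keeping them in the overall result and reporting them separately beside it.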